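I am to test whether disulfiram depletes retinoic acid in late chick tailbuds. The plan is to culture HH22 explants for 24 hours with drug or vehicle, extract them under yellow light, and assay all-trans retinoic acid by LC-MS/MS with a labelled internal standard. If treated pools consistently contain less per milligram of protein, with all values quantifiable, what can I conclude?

A low signal makes me ask whether detection needs something beyond the thing sought, since failure of that extra step mimics absence. Bacteria that cut the polymer levan can be missed on plates scored for clearing, which probably takes more extensive digestion.

In this tissue, RARβ staining has such a weakness. It stays faint despite signalling, so an in situ map would call for Crabp2, checked by blocking signalling locally.

But that failure needs a gene's response to stand between molecule and measurement. My instrument detects the molecule itself, and the standard corrects for recovery. I can compare the pools as planned and conclude that disulfiram lowers their retinoic acid content.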